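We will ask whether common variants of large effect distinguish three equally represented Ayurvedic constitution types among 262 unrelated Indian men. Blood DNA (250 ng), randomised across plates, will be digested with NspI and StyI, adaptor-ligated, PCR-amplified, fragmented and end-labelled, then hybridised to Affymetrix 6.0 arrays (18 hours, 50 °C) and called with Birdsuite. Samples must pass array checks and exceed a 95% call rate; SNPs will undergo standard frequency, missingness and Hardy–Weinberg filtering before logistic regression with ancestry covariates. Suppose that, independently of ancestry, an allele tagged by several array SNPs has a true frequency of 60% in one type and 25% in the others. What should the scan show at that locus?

Birdsuite assigns genotypes from intensity clusters, so some calls will be wrong even in samples that pass quality control. Error rates at filtered common SNPs are typically below 1%, however, and plate randomisation spreads those errors across the three types. Even a 1% allele miscall rate would only shrink the 35-point frequency difference to about 34 points. A poorly clustering probe would also not erase the signal at the other tagging SNPs, so calling error will not change the reading.

With about 87 men in one type and 175 in the others, the expected allelic odds ratio is 4.5. Logistic regression should give a p value of very roughly 10⁻¹⁰ at a close tag, varying by a few orders of magnitude with sampling. Because the difference is independent of ancestry, it should survive adjustment for those covariates.

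We therefore expect a clear peak of correlated SNPs, with the best tags very likely passing 5 × 10⁻⁸, and will read it as a large-effect association with that constitution type.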